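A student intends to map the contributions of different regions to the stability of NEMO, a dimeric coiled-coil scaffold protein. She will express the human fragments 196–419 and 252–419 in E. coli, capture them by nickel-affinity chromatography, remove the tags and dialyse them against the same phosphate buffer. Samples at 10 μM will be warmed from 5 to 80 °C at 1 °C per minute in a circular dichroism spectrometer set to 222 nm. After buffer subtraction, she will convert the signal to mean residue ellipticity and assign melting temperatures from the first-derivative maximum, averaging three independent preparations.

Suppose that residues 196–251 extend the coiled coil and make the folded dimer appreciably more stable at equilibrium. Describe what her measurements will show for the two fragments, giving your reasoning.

Ellipticity at 222 nm mainly reports helix, so both fragments should start with a negative signal that weakens as their dimers unfold and dissociate. Because the midpoint of such a transition depends on concentration, comparing both at 10 μM in the same buffer is appropriate. Conversion to mean residue ellipticity corrects for chain length without moving the derivative peak.

Irreversible aggregation could make the apparent midpoints depend on heating rate. To reverse the ranking, however, it would have to remove the longer fragment so much faster that an appreciable equilibrium advantage was cancelled. Dilute, highly charged coiled coils generally equilibrate quickly relative to 1 °C per minute, and nothing here suggests such selective aggregation. Cooling and rescanning would show whether the midpoints can be treated as equilibrium values.

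The added segment could also melt separately, complicating the derivative. Since it is assumed to extend the coil and stabilise the dimer, a shifted main transition, perhaps with a shoulder, is more likely. The proline-rich linker and small zinc finger are shared and should contribute little to the difference.

The 196–419 fragment should therefore retain its helical signal to higher temperatures and show a reproducibly higher melting temperature than 252–419. Its initial mean residue ellipticity will probably be more negative, because a larger fraction of its residues is helical. The size of the shift cannot be predicted from the information given, but its direction will correctly identify residues 196–251 as stabilising.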